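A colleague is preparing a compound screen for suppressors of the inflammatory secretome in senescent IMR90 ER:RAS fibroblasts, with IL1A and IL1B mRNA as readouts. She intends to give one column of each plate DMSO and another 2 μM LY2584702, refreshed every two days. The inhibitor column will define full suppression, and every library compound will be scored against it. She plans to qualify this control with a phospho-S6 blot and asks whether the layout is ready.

Screen scores come from the gap between control columns, and this gap will be narrow. In these cells, that LY2584702 regimen suppresses phospho-S6 yet lowers IL1A and IL1B only slightly, so the blot would approve a weak control. S6K knockdown and mTOR inhibition both lower the transcripts further.

She should first measure both cytokines and phospho-S6 on one pilot plate carrying vehicle, drug, scrambled siRNA, combined S6K1/2 siRNA and 25 nM Torin1. If the drug's window is small, she should anchor the screen with Torin1, or with combined knockdown if the control must be specific to S6K.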